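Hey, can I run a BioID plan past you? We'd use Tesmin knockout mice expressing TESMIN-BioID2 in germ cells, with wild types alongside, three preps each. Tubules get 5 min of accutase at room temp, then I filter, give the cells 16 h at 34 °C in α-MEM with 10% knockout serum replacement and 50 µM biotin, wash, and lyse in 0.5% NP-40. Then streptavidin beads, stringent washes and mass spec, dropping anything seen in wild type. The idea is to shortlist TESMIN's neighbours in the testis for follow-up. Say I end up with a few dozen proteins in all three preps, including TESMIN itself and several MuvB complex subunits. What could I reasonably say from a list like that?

A spermatocyte in this protocol undergoes a brief, mild digestion, loses its Sertoli cell contacts, and then spends 16 hours at testis temperature in nutrient medium while BioID2 labels proteins near TESMIN. Some cells will become stressed or die, so the label could record associations peculiar to culture. To dominate the list, however, TESMIN would have to change its surroundings in much of the labelled population. Pachytene lasts about a week, spermatocytes generally retain their meiotic character overnight, and dying cells lose the ATP needed for labelling. A few stress-related hits are plausible, but wholesale replacement of the neighbourhood is unlikely. Recovering several MuvB subunits also fits TESMIN's kinship with the MuvB component LIN54.

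Meanwhile, the ligase also encounters abundant passing proteins. Subtracting wild type removes endogenous biotinylated proteins and bead binders, but leaves these bystanders. That makes isolated chaperone or ribosomal hits less persuasive, while poorly explaining several members of one complex.

At lysis, 0.5% NP-40 may leave tightly chromatin-bound proteins in the pellet. This shortens the list without undermining what was recovered.

The list can reasonably be reported as reproducible candidate neighbours of TESMIN in testicular germ cells, with MuvB the strongest lead, which is what the plan requires. TESMIN itself mainly confirms self-labelling and capture. The list does not establish direct binding or completeness. Restored spermatogenesis in the knockout would show that the fusion functions, and co-immunoprecipitation from fresh testis is the natural follow-up for the MuvB subunits.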